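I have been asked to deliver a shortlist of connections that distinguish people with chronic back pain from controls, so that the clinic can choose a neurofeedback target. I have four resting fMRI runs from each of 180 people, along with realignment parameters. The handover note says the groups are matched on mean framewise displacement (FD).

My shortlist could reflect fidgeting, since equal means can hide differences in spikiness, spectrum and autocorrelation that may relate to connectivity. I'll compute each FD trace's magnitude, skewness, gamma fit, frequency balance and Hurst persistence, average across runs, standardize across people, and extract principal components. I'll compare the groups on about five and covary those. Then I'll test whether the features still predict residual connectivity, using partial least squares with permutations, and add components until they don't. Only then will I rank targets, remembering that breathing could still contribute.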